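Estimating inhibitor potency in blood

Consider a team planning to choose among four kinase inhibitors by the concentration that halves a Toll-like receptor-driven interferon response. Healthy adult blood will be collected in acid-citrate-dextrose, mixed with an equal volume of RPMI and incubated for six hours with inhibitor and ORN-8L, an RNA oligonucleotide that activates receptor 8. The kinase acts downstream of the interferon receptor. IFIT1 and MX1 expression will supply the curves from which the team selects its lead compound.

An inhibition curve requires a response to inhibit. Although ORN-8L induces interferon genes in isolated mononuclear cells, in this six-hour blood assay it induces mainly inflammatory genes and no evident interferon signature. A potency fitted to nearly unstimulated IFIT1 and MX1 values would be meaningless.

Since the kinase acts after interferon has been made, the team is free to change the stimulus. The small molecules R837 and R848 both induce interferon genes in this blood system. R837 activates receptor 7, whereas R848 activates receptors 7 and 8 and also causes inflammation.

Laboratories differ in what they see with oligonucleotides, so the team should check locally before fitting curves. It should test three ORN-8L doses in blood and matched mononuclear cells from two or three healthy donors, alongside medium and R848. A twofold rise in IFIT1 and MX1 over each donor's medium well counts as induction. If R848 fails in blood, the assay needs repair. Otherwise, the team should titrate the inhibitors against R848, retaining ORN-8L only if it also passed in blood.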